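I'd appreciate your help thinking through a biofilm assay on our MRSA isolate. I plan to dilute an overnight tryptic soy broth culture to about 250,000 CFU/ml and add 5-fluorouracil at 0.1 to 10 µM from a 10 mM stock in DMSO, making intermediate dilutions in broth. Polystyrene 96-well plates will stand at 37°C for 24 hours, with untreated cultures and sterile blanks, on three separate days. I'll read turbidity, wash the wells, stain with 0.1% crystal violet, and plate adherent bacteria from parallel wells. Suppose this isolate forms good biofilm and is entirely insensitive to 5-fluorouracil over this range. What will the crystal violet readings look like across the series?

Let's start with what crystal violet needs from the organism. The plate assay was developed largely on staphylococci, and it relies on growth that attaches to plastic, survives washing and binds a cationic dye. Our MRSA is that kind of material. Many MRSA isolates build a matrix of protein and DNA with little polysaccharide, and some need extra glucose to attach well, but the dye stains cells and these matrices too, and we are told that this isolate forms good biofilm. After 24 hours from 250,000 CFU/ml, we should have plenty to stain.

Now we ask whether anything besides the drug changes along the series. The solvent does, because we make the intermediate dilutions in broth. Our top dose, 10 µM from a 10 mM stock, carries 0.1% DMSO, and our bottom dose carries 0.001%, while untreated cultures have none. DMSO can shift biofilm formation, but substantial effects are generally a concern at around a per cent or more. At a tenth of that or less, we would expect any shift to be lost in ordinary washing variation. A 0.1% DMSO well is an easy addition, but we have little reason to predict a false dose response.

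Could the drug itself alter staining? Subinhibitory stress can change biofilm without changing growth, but that would be a response to the drug, which we have supposed absent. Fluorouracil is also colourless, fully soluble at these concentrations and washed out before staining, so it should add no signal.

We should therefore see an essentially flat series, with strong crystal violet readings from 0.1 to 10 µM, all close to 100% of the untreated value and well above the sterile blanks. Scatter of roughly 10–20% would be unsurprising, without a consistent trend across the three days. Turbidity and adherent viable counts should be similarly flat.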